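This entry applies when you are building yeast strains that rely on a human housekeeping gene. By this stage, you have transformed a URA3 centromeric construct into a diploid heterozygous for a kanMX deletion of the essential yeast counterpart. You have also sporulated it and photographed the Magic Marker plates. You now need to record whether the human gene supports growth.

1. Accept a clear, plasmid-dependent excess of colonies over empty vector, since that indicates rescue.
2. Dissect tetrads for everything else, alongside empty vector and the yeast gene. Plates may hide about one real rescue in three, and even native genes get missed. A successful control does not show that weak rescue would be visible.
3. Incubate on nonselective agar for a week, because partially rescued spores grow slowly.
4. Replica-plate every survivor, including pinpoint colonies. G418 resistance shows the deletion, growth without uracil shows the plasmid, and failure on 5-FOA shows dependence. Recurring spores with all three traits establish rescue, even in three-survivor tetrads, since plasmids miss some spores.
5. Before recording a negative, score at least twenty tetrads and about fifteen plasmid-bearing wild-type spores, so that rescue had enough chances to appear.
6. Record "unresolved" if the native gene fails in tetrads or empty-vector deletion spores live, because the test is then uninformative.
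7. Log plating and dissection separately and compare them. The miss rate is loosely established, and other groups report mixed results.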